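A little N-ethylmaleimide in a cell extract caps free cysteine so that it can be measured by mass spectrometry. As it uses up that pool, however, more cysteine is released from a reversible complex with pyruvate and gets capped too. The figure reported as "free cysteine" comes out high.

Microbiologists sometimes estimate benzene breakdown from the nitrite that a nitrate-respiring community produces. In heavily diluted cultures, nitrite can accumulate before any benzene disappears, probably because other members feed on vitamins in the medium. Early degradation is then overstated.

The chemistry differs, but each measurement has two sources and credits only one.

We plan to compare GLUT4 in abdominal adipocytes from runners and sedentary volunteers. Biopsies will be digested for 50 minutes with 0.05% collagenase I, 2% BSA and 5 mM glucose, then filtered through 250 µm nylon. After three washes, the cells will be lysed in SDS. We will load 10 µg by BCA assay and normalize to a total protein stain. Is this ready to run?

Look for a total that something besides the sample can feed, since any such contribution gets counted as sample.

| Measurement | Taken to mean | Also includes |
|---|---|---|
| Capped cysteine | Free cysteine | Released cysteine |
| Nitrite | Benzene use | Probably vitamin use |
| Total protein | Adipocyte protein | Leftover BSA |

Adipocytes are poor in protein, and just 5 µL of this buffer holds 100 µg of albumin. Lanes will be underloaded and normalized GLUT4 will read low. There is also a problem that neither comparison predicts: antibodies can bind albumin at 60–65 kDa, close to GLUT4 at about 54 kDa.

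The plan needs one change, because even three extra washes do not reliably clear BSA. Since these cells go straight to lysis, omit it from every buffer, including the digestion. Keep the collagenase, digest at 37°C, and wash three times in DPBS with 5 mM glucose. Yield appears unaffected, but the evidence is thin, so split the first biopsy with and without BSA, compare yields, and probe both lysates for albumin.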